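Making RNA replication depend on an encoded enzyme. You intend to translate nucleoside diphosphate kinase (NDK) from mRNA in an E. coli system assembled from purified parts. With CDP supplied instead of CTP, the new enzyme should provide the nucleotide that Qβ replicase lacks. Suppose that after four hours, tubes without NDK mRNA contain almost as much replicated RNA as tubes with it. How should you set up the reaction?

The usual approach is to leave out purified NDK and, if that fails, repurify everything. This can fall short because trigger factor preparations can carry high NDK-like activity that stringent repurification does not reduce. That is known for one laboratory's material and protocol, so regard your own stock, bought or homemade, as a possible carrier.

1. Omit trigger factor. Peptide synthesis does not need this chaperone, and the system makes enough active replicase without it. Omission removes the contaminant it brings, probably host NDK. If that contaminant is instead adenylate kinase, this step might not reduce CDP conversion.

2. Pass the remaining proteins through two successive affinity columns in stringent buffer.

3. Prepare a base of 20 mM HEPES-KOH pH 7.6, 6 mM magnesium acetate and 7 mM 2-mercaptoethanol. Dilute the ribosomes 20-fold in base plus 0.33 M KCl, 1% Triton X-100 and 1 mM DTT. Pellet at 150,000 g for 2 h at 4°C, rinse, dissolve in base plus 30 mM KCl, and repeat.

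4. Dilute the ribosomes tenfold in low-salt buffer and concentrate on a 30 kDa filter, three times. Bench experience suggests that the cleaned system will yield less protein.

5. To trace lingering background, incubate each component at twice its working concentration with 2.5 mM ADP, with and without 1.25 mM CTP, for 2 h at 37°C. Use 100 mM HEPES-KOH pH 7.6, 70 mM potassium glutamate, 0.375 mM spermidine and 11 mM magnesium acetate. Compare CTP-dependent ATP formation with a blank and with 1.6 and 16 nM NDK standards. Subtracting the CTP-free reading matters because adenylate kinase makes ATP from ADP alone.

Rebuild the reaction from the cleaned parts, without trigger factor, and run it with and without NDK mRNA. Expect some residual replication in the control, and credit the newly made enzyme only with the increase above it.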